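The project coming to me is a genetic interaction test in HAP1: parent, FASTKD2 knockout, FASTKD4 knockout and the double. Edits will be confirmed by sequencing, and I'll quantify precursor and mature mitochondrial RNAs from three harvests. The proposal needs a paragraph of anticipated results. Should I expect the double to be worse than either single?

Ordinarily I'd say that it will be worse if the two back each other up. But this design needs four distinct states, and sequencing only guarantees four genotypes. If one factor is already off before I touch it, the four states collapse into two, each under two labels.

That is possible here, because a HAP1 stock can be without FASTKD2 message and protein while making the rest of the family. My FASTKD2 knockout should then resemble the parent, and the double should resemble the FASTKD4 single. I'd write that FASTKD2 contributes nothing and can't compensate, without ever having examined a cell that contained it. Other groups' HAP1 cells do seem to express it, and the disagreement is unexplained, so reading more won't tell me which kind we have.

Even with both present, I shouldn't promise "worse", since other pairs in this family can cooperate on one transcript and oppose each other on another, and this pair might too.

I'll make the prediction conditional on a first experiment: RT-PCR and westerns for all six members in our parent, with a mitochondria-enriched sample, a mitochondrial loading control and 143B as the FASTKD2 reference. If 143B gives a signal and ours doesn't, I'll build the set in a line expressing both targets. Whichever line I use, each knockout gets the family blot again, in case removing one protein has depleted or boosted another.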